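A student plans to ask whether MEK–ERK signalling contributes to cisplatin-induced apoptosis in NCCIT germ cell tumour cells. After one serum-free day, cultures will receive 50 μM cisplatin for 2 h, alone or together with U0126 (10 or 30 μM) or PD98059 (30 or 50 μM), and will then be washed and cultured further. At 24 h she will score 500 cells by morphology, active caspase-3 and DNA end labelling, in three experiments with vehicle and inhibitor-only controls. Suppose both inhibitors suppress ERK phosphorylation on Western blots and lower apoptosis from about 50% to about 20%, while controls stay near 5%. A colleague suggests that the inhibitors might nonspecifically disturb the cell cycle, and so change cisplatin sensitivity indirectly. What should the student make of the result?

Let's start with what our colleague's explanation requires. MEK inhibition can slow entry into S phase, and cycle position can affect cisplatin sensitivity, so the idea is reasonable. But we need it to take apoptosis above background from 45 points to 15, a loss of two thirds.

Now we draw the timeline. The cells have already spent a day without serum, the inhibitors arrive together with cisplatin, and everything is washed out two hours later. With a cycle lasting roughly a day, only about a tenth of the cells would cross any given phase boundary in that window, and fewer if starvation has slowed them. Both groups therefore take their damage with nearly the same cycle distribution, and cisplatin forms adducts in every phase. A prolonged arrest afterwards could matter, but these inhibitors are reversible, so we have little reason to expect a nonspecific one large enough to explain this rescue.

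Could both compounds be protecting through some other target? They do share some activity against the MEK5–ERK5 pathway, so their agreement falls short of proof. Still, they are chemically distinct, both demonstrably suppress ERK phosphorylation, and both give similar protection, which makes their intended target the simplest explanation. The inhibitor-only controls show that neither is appreciably toxic, and agreement among morphology, caspase-3 and end labelling argues against interference with a single assay.

So we would take the result as good pharmacological evidence that MEK–ERK signalling contributes to cisplatin-induced apoptosis in NCCIT cells at 24 hours. A nonspecific cell cycle effect is unlikely to account for it, and DNA content profiles with and without the inhibitors would answer the colleague cheaply. She should keep the word "contributes", since some apoptosis remains and the experiment does not identify the steps downstream of ERK.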